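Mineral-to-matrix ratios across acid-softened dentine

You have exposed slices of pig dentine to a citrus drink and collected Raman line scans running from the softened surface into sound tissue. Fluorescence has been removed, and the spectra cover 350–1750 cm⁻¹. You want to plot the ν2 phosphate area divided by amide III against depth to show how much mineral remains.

Likely problem: Dentine, like bone, has a collagen matrix, so expect an organic shoulder near 393 cm⁻¹, spanning about 380–410 cm⁻¹. Plain integration counts it as mineral and makes the softened layer look better preserved than it is. A baseline resting on it removes real phosphate.

Remedy:

1. Take 375–500 cm⁻¹. Remove leftover background with a line anchored at 370–378 and 495–505 cm⁻¹.
2. Fit the average spectrum with five non-negative Gaussians. Restrict one, for the matrix, to 388–397 cm⁻¹. Start four phosphate components at 420, 430, 450 and 460 cm⁻¹, keeping them too narrow to cover the shoulder.
3. Refit at every depth, holding centres and widths close to those results.
4. Add the four phosphate areas, each 1.0645 × height × full width at half maximum, and divide by amide III.

Verification: Residuals at 380–410 cm⁻¹ should be flat, and the excluded matrix area should follow amide III. These settings come from limited work on bone, so confirm the shoulder's shape on a dentine slice demineralised with EDTA.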